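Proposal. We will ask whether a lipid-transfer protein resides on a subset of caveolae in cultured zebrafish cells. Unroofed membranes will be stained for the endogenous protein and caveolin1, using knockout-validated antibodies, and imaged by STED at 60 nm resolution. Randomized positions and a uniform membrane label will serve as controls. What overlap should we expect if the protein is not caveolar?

Review. Antibody specificity would be most readers' concern, but the knockout validation answers it.

My concern is that residence is inferred from a signal collected in and around a structure. Where a method cannot draw the boundary, outsiders are counted as residents. Culturing a ground-up lymph node overstates bacterial entry in this way, because bacteria lodged in its capsule and attached vessels also yield colonies.

The surrounding material here is probably clathrin. In mammalian fibroblasts, its coats often touch caveolae, and proteins on their rims can overlap up to about a fifth of them. Neither proposed control preserves that adjacency. If zebrafish membranes are similar, a noncaveolar protein could beat both and be declared a resident.

Because a true subset partner can also give about 20%, please add clathrin as a third color on the same membranes. Score caveolae one by one, separating those within 100–150 nm of clathrin, and try several cutoffs, as none is validated. Report overlap found only beside clathrin as unproven.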